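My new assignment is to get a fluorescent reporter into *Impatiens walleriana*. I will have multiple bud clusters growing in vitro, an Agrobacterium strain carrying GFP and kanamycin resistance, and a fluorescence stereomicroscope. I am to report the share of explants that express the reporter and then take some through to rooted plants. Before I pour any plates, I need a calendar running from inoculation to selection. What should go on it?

Whether these clusters express GFP depends heavily on how long they stay with the bacteria. One or two days gives no expression, three or five appears to give only a few fluorescent shoots, and six or seven gives expression in roughly 30% of explants. If I copied the usual two or three days, I could easily blame the strain or the construct for a method that was perfectly workable.

Why should they need so long? The reason is unknown. I could imagine slow attachment or slow DNA transfer, but those are guesses. My calendar doesn't depend on choosing between them, because the response to the longer period is reason enough to use it.

On day zero I will prepare bacteria at an OD600 of 0.5 in half-strength MS with 30 g/L sucrose and 0.2 mM acetosyringone, pH 5.4. Clusters about 5 mm across will sit in that for 30 minutes. I will pipette the liquid away and lay them in a 100 mm dish on filter paper dampened with just 40 µL of inoculation medium, with no agar underneath.

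The dishes then stay in darkness at 24°C for six full days. This is the entry I must not shorten. Bacteria can overgrow and kill tissue, and so little liquid can dry out, so I will watch for both.

On day six the clusters go to shoot induction medium containing 250 mg/L carbenicillin against the bacteria and 50 mg/L kanamycin for selection. Day seven would serve about as well. I will record how many of the starting explants express GFP, pick out the fluorescent shoots, and elongate and root them under selection.

A glowing shoot doesn't prove integration, so the rooted plants get a Southern blot. For ordering purposes, I should expect independent confirmed plants from about one explant in ten.

I am writing the move to selection into the calendar six days after inoculation.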